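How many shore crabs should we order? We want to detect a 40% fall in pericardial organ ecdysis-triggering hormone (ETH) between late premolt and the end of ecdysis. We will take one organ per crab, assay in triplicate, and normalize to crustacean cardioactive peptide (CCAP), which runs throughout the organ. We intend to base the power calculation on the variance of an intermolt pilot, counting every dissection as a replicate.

Best answer: Counting every dissection assumes that each delivers an equivalent sample. When handling preferentially removes target-rich material from one group, extra replicates just make a biased difference more convincing. People comparing root bacteria meet this problem: washing dislodges the thick growth of clumping strains, and plating more washed roots can't restore it.

Your equivalent of washing is pulling out an organ that becomes nearly invisible and very delicate around the molt. An intermolt pilot won't predict those losses, and if they are worse at the end of ecdysis, you could detect your fall with no secretion at all.

ETH is concentrated on the anterior and posterior bars, whose loss can mimic about 95% depletion, far beyond the effect you seek. Normalizing to CCAP won't help, because a recovery control must occupy the same regions as the target.

Run the pilot at your two actual stages, scoring the bars before extraction. Calculate the required sample size from intact organs only, then divide it by each stage's intact fraction. If you need twelve and one dissection in three succeeds, plan on about thirty-six crabs for that stage. Apply the same anatomical rule in the main experiment, and report exclusions by stage.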